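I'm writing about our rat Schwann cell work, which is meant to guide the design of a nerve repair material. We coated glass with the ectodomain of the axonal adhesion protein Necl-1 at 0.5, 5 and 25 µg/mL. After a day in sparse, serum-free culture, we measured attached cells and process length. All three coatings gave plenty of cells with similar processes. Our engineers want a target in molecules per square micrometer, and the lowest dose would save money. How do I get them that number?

Please don't send them the lowest dose yet, because your cells might do equally well with no Necl-1. Cells appear to condition glass with their own proteins, and low density, short culture and omitting serum do not reliably prevent it. Coating concentration also doesn't tell you how many molecules are bound and accessible.

Experience with this masking is inconsistent across groups, and I can't promise it applies to Schwann cells. Begin by plating them on plain glass for the same period. Then measure the requirement on a surface where Necl-1 is all they can hold.

First, ask a nanofabrication facility for hexagonal gold dot arrays made by block copolymer micelle nanolithography, with dots about 5 nm across and electron micrographs of every batch. Try separations of 30, 55, 70, 85 and 140 nm. For a separation of d nanometers, there are 1.155 × 10⁶/d² dots per µm², giving roughly 1,300, 380, 240, 160 and 60. Aim to start near the density on axons, if that is known, and go lower until cells stop attaching.

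Second, and most importantly, passivate all the glass between dots with a polyethylene glycol (PEG) silane.

Third, functionalize the gold with thiol-nitrilotriacetic acid and nickel. Add Necl-1 ectodomain, His-tagged where it would meet the membrane so that it points toward the cells. Leave it at 1 µg/mL in PBS at 4°C overnight, then give five washes lasting 15 minutes apiece.

Fourth, seed the arrays alongside PEG-only, plain and laminin-coated glass. The PEG-only sample should stay virtually empty all day, while laminin should support good attachment. Both Necl-1 staining and cells should be confined to the patterned area.

Finally, draw separate curves for cell number and process length, and fill in spacings near abrupt changes. Give the engineers the lowest density that satisfies both needs. Tell them that it assumes one oriented molecule per dot, so it may not transfer to a randomly adsorbed coating.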